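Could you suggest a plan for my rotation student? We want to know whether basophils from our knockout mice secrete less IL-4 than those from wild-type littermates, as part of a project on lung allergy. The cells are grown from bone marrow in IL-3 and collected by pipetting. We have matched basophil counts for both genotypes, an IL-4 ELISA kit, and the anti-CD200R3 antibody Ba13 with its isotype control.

Most people would start with Ba13, and here you should. It can fail to trigger cytokine release in enzyme-digested mouse lung, where 3 hours with anti-FcεRIα (MAR-1, 1 µg/mL) is the better choice. Your cells come from marrow cultures and undergo no digestion, so that concern does not apply.

Plate equal basophil numbers, add Ba13 or isotype under your normal conditions, and compare IL-4 above isotype between genotypes. Even the lung findings vary among labs, so let your first plate confirm that wild-type cells respond.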